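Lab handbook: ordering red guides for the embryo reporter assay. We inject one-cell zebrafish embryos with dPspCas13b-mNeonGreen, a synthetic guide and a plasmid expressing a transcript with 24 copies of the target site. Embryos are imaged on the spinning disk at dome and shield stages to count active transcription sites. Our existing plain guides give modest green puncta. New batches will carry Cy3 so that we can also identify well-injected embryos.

1. Order 5′-Cy3-spacer-repeat-3′-OH, HPLC purified. The 5′ end is this ortholog's free spacer end, where Cy3 alone can improve contrast.

2. Write "no modifications on the direct repeat." The protein must recognize it, and a convenient 3′ Cy3 can abolish labeling. Other repeat chemistry is little tested, but is unnecessary at these stages.

3. Keep optional 2′-O-methyl phosphorothioate to the first three spacer nucleotides, so that the repeat stays native.

4. Check green nuclear puncta against plain and non-targeting guides and single-molecule FISH, because red fluorescence proves only delivery.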